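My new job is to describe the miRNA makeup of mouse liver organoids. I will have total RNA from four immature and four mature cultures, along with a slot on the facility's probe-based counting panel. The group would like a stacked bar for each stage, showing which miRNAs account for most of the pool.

Each bar will be divided by the total the panel sees, so one large omission would swell every segment. That is known to happen with miR-124 on the nCounter human v1 kit, in one iPS line early in Neurogenin induction. For liver organoids, it gives me a reason to check.

Confirming my tallest segments would tell me nothing about a missing one. I will therefore list what liver cells should contain, starting with miR-122, and hold back RNA. Anything on that list with no probe or near-background counts goes to qPCR, with controls lacking reverse transcriptase. If only qPCR finds it, I will treat it as present.

I also need two anchor miRNAs that read strongly on both platforms and show matching fold changes. Each gives me an estimate: its positive-control-normalized count × 2^(anchor Cq − target Cq). This assumes near-doubling and comparable responses, so for percentages I will calibrate the ratios with synthetic RNA curves.

I will average the estimates, note their range, and draw any abundant missed miRNA into the recomputed bars, marked as estimated from qPCR.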